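An assay proven on one form of its target may fail on forms that lack the feature it recognises. A PCR screen for a lineage of Listeria bacteria, for example, depends on one marker gene. Nearly identical isolates can lack that gene, probably through deletion by mobile DNA, and are discarded although the reference isolate tests positive.

Calcium measurements in red cells suffer similarly. The magnetic resonance spectrum of a calcium binder shows two clean peaks at room temperature, while a third form, probably stuck to protein, holds calcium unseen. Both assays look healthy while leaving part of the target out.

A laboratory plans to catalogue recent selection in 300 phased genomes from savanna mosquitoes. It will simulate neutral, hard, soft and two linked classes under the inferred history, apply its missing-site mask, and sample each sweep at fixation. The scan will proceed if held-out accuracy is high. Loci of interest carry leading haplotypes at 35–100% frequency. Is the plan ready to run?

The validation set contains only the forms used in training, whereas the population contains others. Like the positive reference isolate or the clean spectrum, a high score cannot expose what was never represented. Partial sweeps here stand where the markerless isolates and hidden calcium stood, and the catalogue risks omitting selection still in progress.

How they are lost is peculiar to these classifiers. A centred partial hard sweep can be called linked most of the time, and soft only rarely, probably because its single common haplotype amid diverse ones suggests the flank of a completed sweep. Direct targets would be recorded as bystanders. The evidence from different laboratories is not uniform, so the revised plan should test for this.

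Extend training to nine classes by adding partial hard, partial soft and their linked counterparts. Use about 2,000 simulations each, with partial sweeps ending between 0.20 and 0.99 and soft sweeps starting at up to 0.20. Include summaries of haplotype scores such as iHS and SAFE. Before scanning, run all nine kinds of held-out simulation through both models, and confirm that the new one retrieves most partial hard sweeps with little loss on the original five classes.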